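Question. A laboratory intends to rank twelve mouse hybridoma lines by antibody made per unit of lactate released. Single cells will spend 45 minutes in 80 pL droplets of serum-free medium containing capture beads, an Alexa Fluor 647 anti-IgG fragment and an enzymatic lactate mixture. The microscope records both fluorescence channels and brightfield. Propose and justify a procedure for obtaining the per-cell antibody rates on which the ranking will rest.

Model answer. The design asks a label to stay intact beside a metabolizing cell and an unrelated enzyme system. Sealing a compartment keeps the label in, but does not protect it from what those two may generate together. If damage depends on a cell's state, readings go missing nonrandomly.

Primary mouse B cells, to which hybridomas are related, often destroy Alexa Fluor 647 when lactate mixture is present. The cause is probably oxidative, and the cells concerned tend to release more lactate. Whether hybridomas behave likewise must be tested. If they do, discarding faded droplets could make a wasteful line look economical, while retaining them would feed unreliable antibody rates into the ranking.

Each line should therefore be encapsulated alive both with and without the mixture and imaged about every ten minutes, with neighbouring empty droplets as photobleaching controls. Before calculating secretion, take the whole-droplet intensity and find its drop from the first frame to the lowest later frame, as a percentage of the first. The bead-to-droplet ratio cannot substitute, because it can mask this drop. Flag values above the median plus three standard deviations of occupied droplets lacking the mixture. If flagging stays at baseline, calculate rates normally. If it rises, report the flagged share per line as unmeasurable, and rank heavily affected lines using population antibody rates from their mixture-free runs.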